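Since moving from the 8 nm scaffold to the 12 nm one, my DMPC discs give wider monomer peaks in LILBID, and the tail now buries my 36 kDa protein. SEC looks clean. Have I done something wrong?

No, this is what I'd expect from a larger disc. A 12 nm disc holds two to three times as much DMPC as an 8 nm one, and a few more lipids tend to stay on each scaffold when the laser breaks the disc apart. Each lipid adds 678 Da, so the peaks trail towards higher mass. SEC sees only intact discs, so it can look perfect while this happens.

The scaffold itself has also moved closer to your protein. If it is MSP1E3D1, it weighs about 30 kDa without its tag or 32.6 kDa with it, so just five to nine lipids carry it to 36 kDa. The 8 nm scaffold, at around 20 kDa, left you much more room.

If your protein was happy in the small discs, I'd simply go back to them. If it needs more space, try MSP1D1, which gives discs just under 10 nm with about 80 DMPC per scaffold and weighs 22 to 25 kDa. Its dimer also falls comfortably above your protein.

If you need 12 nm, first raise the laser energy in steps to strip more lipid. This also dissociates complexes, so keep a gentle setting for judging oligomers. Next, remove any empty discs using a tag unique to your protein, since they add scaffold signal and nothing useful. Cleaving the scaffold's tag buys you another 2.6 kDa or so of separation. A fresh double desalting into ammonium acetate is also worthwhile, because residual sodium adds to any tail.

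If you remake the discs, try DMPG, which tends to leave less lipid on the scaffold. Choose that lipid specifically, since DOPG and other common PCs cling about as much as DMPC. It may shorten the tail without fully clearing 36 kDa, and you should confirm activity, because headgroups can change function and oligomeric state.

For the next session, bring empty 12 nm discs in the same buffer and run them at identical settings. Overlaying the spectra, scaled to the scaffold peak, will show whether there is a real shoulder at 36 kDa. If you only need to confirm that the protein is present, add DDM to an aliquot to dissolve the discs, which should remove much of the lipid tail.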